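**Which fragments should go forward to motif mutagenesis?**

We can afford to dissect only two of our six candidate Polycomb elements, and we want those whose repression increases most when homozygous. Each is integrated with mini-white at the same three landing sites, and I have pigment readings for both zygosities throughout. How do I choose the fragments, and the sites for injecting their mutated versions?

**Best answer**

The usual shortcut discards lines whose pigment doubles in homozygotes, which can throw away good silencers. Mini-white by itself may climb far beyond twofold, by a different amount at each site, so the shortcut also misranks sites.

Assay the empty reporter at all three sites alongside your lines, matching age and sex. Divide each line's heterozygote/homozygote ratio by its own site's empty-reporter ratio, propagating the errors. Choose fragments scoring well above 1, the sign of pairing-sensitive silencing, at two or more sites. Inject their mutants there and trust effects that repeat.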